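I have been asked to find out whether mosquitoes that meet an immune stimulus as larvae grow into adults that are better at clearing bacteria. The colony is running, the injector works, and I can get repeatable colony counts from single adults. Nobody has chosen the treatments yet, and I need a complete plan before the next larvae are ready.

Adult bacterial counts seem to drop only when the larval stimulus lasts through metamorphosis. Live E. coli or undegradable beads should take off more than half the load, while heat-killed E. coli does about as little as a sterile wound. Killing the inoculum for tidiness could cost me the whole effect, so my main treatment will be alive.

1. I will grow tetracycline-sensitive laboratory E. coli overnight in LB at 37°C, adjust it to an OD600 near 5, and use it fresh.

2. Early fourth instars will get 69 nL in the mesothorax, with a target of 34,000 colony-forming units. I cannot trust turbidity alone, so I will plate each inoculum and adjust. The dose is colonies × dilution factor × injected volume ÷ plated volume, with both volumes in the same units.

3. I need four comparisons: untouched larvae, sterile LB, culture killed at 95°C for 10 minutes, and 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.

4. Five days after emergence, I will inject a similar dose of tetracycline-resistant E. coli. After 24 hours, I will grind each adult separately and plate on tetracycline, which excludes the larval strain.

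5. I will reserve unchallenged adults for antibiotic-free plating and hemocyte counts. Larval infection should raise circulating hemocytes by roughly half or somewhat more.

6. I want at least three independent trials, each with ten or more adults per treatment and sex. Males carry more bacteria and fewer hemocytes, so I will fit treatment, sex and their interaction.

If both live cells and beads fail, I will check my delivery first. If bacteria linger or hemocytes stay high, I will write "transstadial immune activation," since priming requires a return to rest.

The persistence idea rests on thin evidence, and comparing beads with killed cells is my own check on it. I also cannot claim general protection, because better clearance need not improve survival and can accompany greater susceptibility to rodent malaria.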